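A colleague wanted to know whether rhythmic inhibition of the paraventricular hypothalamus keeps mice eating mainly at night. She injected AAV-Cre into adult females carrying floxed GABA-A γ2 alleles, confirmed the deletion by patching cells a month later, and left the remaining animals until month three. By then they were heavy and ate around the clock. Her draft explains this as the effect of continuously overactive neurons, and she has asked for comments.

Those neurons may be gone. Adult γ2 deletion can look like simple disinhibition at one month yet kill cells by months two to three, and paraventricular lesions also cause obesity and arrhythmic feeding. She should stain for cleaved caspase-3 and count neurons independently of the reporter at four, eight and twelve weeks, alongside Cre-injected wild types. Cell loss would undermine her explanation. To test rhythmic inhibition, she should add a Cre-activated, constantly expressed γ2 copy to the floxed line, inject adults, and confirm steady inhibition and survival through the endpoint.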